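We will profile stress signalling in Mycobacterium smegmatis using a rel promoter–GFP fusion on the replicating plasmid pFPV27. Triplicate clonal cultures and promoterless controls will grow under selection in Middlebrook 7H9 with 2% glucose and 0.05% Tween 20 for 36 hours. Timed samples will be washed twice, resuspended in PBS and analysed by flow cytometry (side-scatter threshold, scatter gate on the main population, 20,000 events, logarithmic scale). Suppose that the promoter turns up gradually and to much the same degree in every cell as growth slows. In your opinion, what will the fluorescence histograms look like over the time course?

Flow cytometry was developed on cells that pass the laser one at a time, so the first question is whether your mycobacteria will do that. Their waxy envelope makes them sticky, and a clump is recorded as one bright event. Tween 20 limits aggregation during growth, although some may return in older cultures or during the PBS washes. To create a second peak, however, clumps would need to be both common within your gate and fairly uniform in size. Doublets are only about twice as bright as single cells, or 0.3 log units, which is comparable to the likely spread among single cells. Larger clumps vary in size, and your scatter gate should exclude many of them. I would therefore expect a shoulder or tail at most. Keeping Tween in the washes and checking a late sample under the microscope would help keep it small.

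Reading fluorescence as promoter activity also assumes a similar gene dosage in each cell. Plasmid copy number does vary, but in a clonal culture it should vary around one typical value, broadening the peak without splitting it. A separate dim peak would require a substantial fraction of cells to have lost or inactivated the reporter, which is unlikely over 36 hours under selection.

Under your supposition, I expect a single, fairly broad peak at each time point, roughly bell-shaped on the logarithmic axis and perhaps with a bright tail. It may overlap the promoterless control early on, then move steadily to the right as growth slows, while the control stays low. The shift will lag somewhat behind transcription because GFP must mature, and slower dilution by growth will add to it. You should see the whole population slide through intermediate intensities, rather than two fixed peaks exchanging cells.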